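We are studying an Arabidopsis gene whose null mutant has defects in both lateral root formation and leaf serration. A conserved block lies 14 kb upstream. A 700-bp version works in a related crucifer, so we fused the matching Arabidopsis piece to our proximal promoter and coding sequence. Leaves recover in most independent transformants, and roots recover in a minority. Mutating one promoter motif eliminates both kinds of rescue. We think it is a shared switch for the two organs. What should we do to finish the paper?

Repeat the intact and mutant comparison with several kilobases of native sequence around the enhancer before proposing a shared switch. A fragment that only just supports root development may fail when any helpful input is removed. The motif would then look essential for roots even if a fuller enhancer could manage without it. Success in a related species does not settle this.

1. Amplify the conserved block with, as a starting point, about 2 kb on each side. Keep the promoter, coding sequence and vector unchanged so that enhancer length is the only design difference.
2. Transform the null with the short and long intact constructs. Grow wild-type and empty-vector controls alongside them, and use many independent transformants because insertion position affects expression.
3. Score each organ separately, dividing transformants showing rescue by transformants examined. Good leaves tell you little about whether the construct is adequate in roots.
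4. Choose the fragment closest to wild type for both organs, and build this mutation and any later ones on it.
5. Look for partial outcomes under the microscope. Count root primordia as well as emerged laterals, so that failed emergence is not mistaken for failed initiation.
6. Compare the mutation across lengths. If roots return with longer flanks while leaves remain defective, the motif is dispensable for root formation in that context. If both still fail despite strong rescue by the intact construct, your shared role gains support.
7. If you have an allele defective in only one organ, cross-check the motif's effect on that organ in this background.
8. Edit the endogenous motif before claiming absolute necessity, since transgenes can overstate a requirement.

This advice rests on limited evidence from Lotus NIN, where about 5 kb works well. The contribution of the flanks is unexplained, so let your rescue scores determine the length for your gene.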